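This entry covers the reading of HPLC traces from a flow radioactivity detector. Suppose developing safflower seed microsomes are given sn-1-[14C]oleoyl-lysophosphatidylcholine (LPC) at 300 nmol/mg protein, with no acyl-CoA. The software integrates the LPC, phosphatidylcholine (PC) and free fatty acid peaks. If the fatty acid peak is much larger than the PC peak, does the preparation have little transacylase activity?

1. Measure the endogenous LPC and repeat the incubation with about that amount, typically near 11 nmol/mg. A matched dose gives mainly PC in this material. A large excess can give mainly fatty acid and conceal transacylation, whichever detector is used.
2. Run ten times the pool and the original dose alongside it, with equal protein and a heated-membrane blank. The high-dose effect is poorly documented, so check it directly. Stop all reactions while LPC remains.
3. Use a standard to make sure that diacylglycerol is resolved, and integrate it. It can hold about a quarter of the product label and probably derives from new PC, so report the PC total with and without it.
4. Collect the PC and digest it with phospholipase A2. Substantial sn-2 label supports transacylation, whereas residual acyl-CoA leaves label mostly at sn-1.
5. Judge the preparation from the matched dose. If PC with substantial sn-2 label dominates there, conclude that the original dose masked the activity, and report the dose dependence.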